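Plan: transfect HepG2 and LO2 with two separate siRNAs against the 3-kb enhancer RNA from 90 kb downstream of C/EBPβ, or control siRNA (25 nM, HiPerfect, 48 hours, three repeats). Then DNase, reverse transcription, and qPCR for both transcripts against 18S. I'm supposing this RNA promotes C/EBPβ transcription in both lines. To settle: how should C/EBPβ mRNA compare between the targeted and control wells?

Expected result: C/EBPβ mRNA should be lower in the targeted wells than in the control wells, with both siRNAs and in both HepG2 and LO2. The fall will probably be partial.

Reasons: If the enhancer RNA promotes transcription, removing some of it reduces the production of new C/EBPβ mRNA. That message is short-lived, with a half-life of roughly a few hours or less, so 48 hours leaves ample time for its level to follow. Some expression should remain because knockdown will be incomplete, especially for a largely nuclear transcript, and because the promoter and other regulatory elements still function. The siRNA that depletes the enhancer RNA more will probably lower C/EBPβ more.

Could the knockdown also suppress neighbouring genes? It might, since an enhancer can serve several promoters. To change this prediction, though, the loss of a neighbour would have to raise C/EBPβ enough to cancel the loss of its own activator, and nothing here suggests that. Effects on neighbours would bear on whether the RNA acts only on C/EBPβ, which this comparison does not ask. The siRNAs also target a separate transcript 90 kb away, so they should not cut C/EBPβ mRNA itself, and agreement between two different sequences would make a chance off-target effect unlikely.

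Readout: Normalise each transcript to 18S, then express it relative to control siRNA in the same line and repeat. DNase treatment keeps genomic DNA from inflating either signal, which is useful because C/EBPβ has no introns. With the control set to 1, both the enhancer RNA and C/EBPβ mRNA should come out below 1 across the three repeats.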